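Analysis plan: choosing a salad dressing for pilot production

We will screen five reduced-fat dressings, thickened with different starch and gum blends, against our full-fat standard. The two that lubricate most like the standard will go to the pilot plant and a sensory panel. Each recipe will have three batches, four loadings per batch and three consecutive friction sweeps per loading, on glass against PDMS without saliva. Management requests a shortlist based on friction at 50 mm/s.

The shortlist depends on which sweeps enter the score. Within one family of sunflower-protein mayonnaises, repeated sweeping lowers friction proportionally more in reduced-fat products. Our stabilizers may act differently, but if they do the same, dropping the first sweep or pooling all three could make a poor candidate resemble the standard.

1. We will retain every curve, tagged by batch, loading order and sweep number. Sweeps sharing a loading will never count as independent replicates.
2. At 50 mm/s, we will average matching sweep numbers across each batch's loadings, then calculate the mean and spread of the three batches.
3. Before any ranking, we will plot the standard and the candidate least like it by sweep number and loading order, checking whether their gap changes.
4. For each sweep number, we will rank candidates by their absolute difference from the standard. We will merge sweeps, counting each loading once, only if they agree within replicate scatter for every recipe.

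We will not presume that any sweep, even the first, best represents eating. If drift recurs across loadings, we will supply all three rankings, flag candidates that match only after working, and advance the two whose largest gap is smallest.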